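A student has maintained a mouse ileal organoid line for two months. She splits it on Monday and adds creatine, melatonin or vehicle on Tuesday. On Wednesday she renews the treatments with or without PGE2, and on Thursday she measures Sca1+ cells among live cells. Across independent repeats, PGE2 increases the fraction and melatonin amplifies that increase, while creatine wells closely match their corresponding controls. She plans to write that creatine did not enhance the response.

**1. What would be wrong with quickly dismissing her result as a false negative from old cultures?**

That verdict confuses the age of the line with the time since plating. Enhancers can be missed when they are added after the roughly 72 hours of spontaneous YAP activity that follow plating, because little activity remains to sustain. Monday's split was Day 0, so Tuesday's addition fell on Day 1, within the active period.

**2. Which control shows that her assay could detect enhancement?**

Melatonin does, since it amplified the PGE2 response on the same schedule. PGE2 alone would not establish this, as it also induces Sca1 in cultures that have become too old to respond to such an enhancer.

**3. How should she analyse and report the data?**

She should proceed normally, computing (creatine with PGE2 − PGE2) − (creatine − vehicle) for each repeat and giving the mean and confidence interval. If the interval is narrow and near zero, she can write, "Creatine added on Day 1 did not enhance PGE2-induced Sca1+ cells at the concentration tested." She has no reason to reschedule the experiment.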